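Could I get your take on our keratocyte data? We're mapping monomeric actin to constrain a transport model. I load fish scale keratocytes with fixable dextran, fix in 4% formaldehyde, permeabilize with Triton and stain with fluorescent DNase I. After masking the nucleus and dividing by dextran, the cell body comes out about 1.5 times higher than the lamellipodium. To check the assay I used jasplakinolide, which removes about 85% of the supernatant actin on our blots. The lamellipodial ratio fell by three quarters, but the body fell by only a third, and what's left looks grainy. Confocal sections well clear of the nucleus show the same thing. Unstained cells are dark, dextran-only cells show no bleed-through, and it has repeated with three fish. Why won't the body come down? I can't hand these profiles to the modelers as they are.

My bet is mitochondria. They crowd the body, bind DNase I and exclude dextran, giving grainy, drug-resistant signal. Filament pointed ends also bind probe, and jasplakinolide aggregates could trap it.

To measure this background, wash monomer out of live sister cells for 3 to 5 minutes (1% Triton in isotonic cytoskeleton buffer with 4% PEG 35,000 and 10 µM each of phalloidin and taxol), rinse, fix and stain identically. For each region and condition, calculate f = extracted/fixed-first DNase I intensity, ignoring dextran, which washes out. Multiplying your ratio by (1 − f) estimates monomer. This correction is unvalidated and assumes only monomer signal is lost, so report both versions.

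Load fixable MitoTracker and look with and without drug. Overlap in both implicates mitochondria, while drug-only grains that stain with anti-actin suggest aggregates.

If it's mitochondria, try digesting their DNA after permeabilizing (Benzonase, 100 U/ml, 2 mM magnesium, 30 to 60 minutes, 37°C), using loss of nuclear staining as your check. Avoid unlabeled DNase I, which would block the actin. Failing that, stain with labeled vitamin D-binding protein.

Hold the profiles for now. Your drug-sensitive signal is about 0.5 in the body versus 0.75 in the lamellipodium, so the gradient could reverse.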